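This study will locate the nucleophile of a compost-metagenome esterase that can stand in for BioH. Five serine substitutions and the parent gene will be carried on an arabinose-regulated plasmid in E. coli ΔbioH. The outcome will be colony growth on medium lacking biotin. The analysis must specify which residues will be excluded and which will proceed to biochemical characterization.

Residues will be judged on glycerol plates without arabinose, on condition that the parent gene complements there. The medium will be biotin-free M9 containing 0.2% glycerol, 0.05% vitamin-free Casamino acids and 0.1 U/mL avidin. Parallel plates will contain 0.02% arabinose, and biotin-supplemented plates will verify viability. Empty vector will be included throughout.

This design guards against the possibility that our esterase resembles BioV, whose catalytic serine mutant retains weak activity and complements when induced, but not at basal expression. That rescue might reflect the host's very small biotin requirement, or perhaps a second serine that substitutes in BioV. Comparable behavior here would lead an induced-only analysis to exclude the true nucleophile.

If the parent needs arabinose, we will explore whether the lowest sufficient concentration distinguishes the variants. If all five variants grow uninduced, we will see whether glucose or a lower-copy plasmid helps before excluding any.

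Otherwise, serines whose variants grow uninduced will be set aside. Every viable variant that fails uninduced, including any rescued by arabinose, will proceed to a purified-enzyme dilution series against the parent.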